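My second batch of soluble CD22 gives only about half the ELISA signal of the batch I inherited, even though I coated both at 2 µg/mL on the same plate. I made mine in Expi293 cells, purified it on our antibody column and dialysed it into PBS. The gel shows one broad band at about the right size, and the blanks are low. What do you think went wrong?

My best bet is that part of your CD22 unfolded or aggregated coming off the antibody column, assuming you eluted with acid. Damaged protein looks normal on an SDS gel but loses conformational epitopes, and dialysis doesn't reliably restore them.

Next most likely is that the two batches aren't really at the same concentration. A280, BCA and Bradford can disagree substantially on a glycoprotein, and the inherited label could be wrong. The third possibility is a different construct or host, since an Fc fusion or different glycans can change coating and detection. Sialylation matters particularly if your readout is ligand binding, because CD22's own glycans can mask its binding site.

Start by spinning both stocks, measuring A280 with the right extinction coefficient for each construct, and running equal loads side by side. If your band is weaker, correct the concentration and repeat. Otherwise, coat twofold dilutions of both from 10 µg/mL and detect with your usual reagent and, in parallel, an antibody to a shared tag or linear epitope. Equal tag signals with a weaker usual signal point to damaged or masked protein, while a drop in both suggests poorer coating. Analytical SEC will reveal aggregates, and recovery after sialidase treatment would implicate the glycans.

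For the next prep, collect 1 mL fractions into about 100 µL of 1 M Tris pH 8.5, check that they reach neutrality, and desalt straight away. Use the mildest elution that works, trying pH 3.5 or a near-neutral eluent such as 3 M magnesium chloride (desalt that into Tris-buffered saline, since it precipitates phosphate). If you have a His tag, nickel purification avoids acid altogether. Finish with SEC and freeze single-use aliquots.

If the gap persists, ask how the inherited batch was purified. An antibody column with low recovery may select glycoforms that bind differently even at distant epitopes, so either batch could be skewed. To check, split one harvest between the two methods.

You may be able to rescue this batch by keeping only the SEC monomer peak. Save some of the inherited material either way, as it is your only benchmark.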